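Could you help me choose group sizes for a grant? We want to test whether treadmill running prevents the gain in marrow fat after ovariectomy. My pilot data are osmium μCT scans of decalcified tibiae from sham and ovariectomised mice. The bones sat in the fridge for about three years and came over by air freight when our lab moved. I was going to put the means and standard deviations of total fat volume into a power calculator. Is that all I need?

Osmium reports only the fat still inside a bone. Tibiae stored for years and flown can split proximally and shed marrow, distorting both the difference and the variance you need. The evidence is limited and does not separate storage from flight, so check your own scans first.

Hide the group labels, bring up the faint cortex and examine every bone's cross-sections before contouring. Mark it ruptured if the wall is split and marrow is missing or escaping. Vascular canals and weak staining alone do not qualify. Bright distal staining offers no reassurance, because that region keeps its fat.

Count ruptures per group, then compare ruptured with intact bones within each group. Expect lower proximal and total fat but similar distal fat. Dividing by marrow volume will not repair this.

Take the standard deviation s and the ovariectomy effect from intact bones only, and decide what reduction d you need to detect. For 80% power at a two-sided 5% level, use roughly 16s²/d² mice per group. If few intact bones remain, run a fresh pilot.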